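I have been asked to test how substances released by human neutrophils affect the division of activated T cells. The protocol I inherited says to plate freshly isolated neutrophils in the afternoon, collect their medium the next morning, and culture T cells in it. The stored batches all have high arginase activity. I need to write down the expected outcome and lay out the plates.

The next-morning harvest is what matters here, since it means less than a day of conditioning. A small stimulatory factor will have been present since the first minutes, but arginase generally wins only after 48 to 72 hours. I therefore expect these batches to increase division, with no inhibitor needed.

Predicting suppression from the enzyme readings would confuse catalytic capacity with arginine already consumed. Nor can I count on carried-over enzyme to starve the T cells in time.

To see both directions, I will sample after half an hour and after one, two and three days. I will cover 0.25 to 5 million neutrophils/ml, because sparse cultures may never suppress. Every condition gets a twin containing 1 mM nor-NOHA from plating, alongside inhibitor-only and arginine-free controls.

I will measure arginine, activate T cells for 48 hours, pulse with thymidine for 16, and normalize to each donor's activated medium control. The inhibited twin shows the available stimulation, and the gap shows arginase's contribution. The timings are thinly documented, so my own curve will decide future harvests.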